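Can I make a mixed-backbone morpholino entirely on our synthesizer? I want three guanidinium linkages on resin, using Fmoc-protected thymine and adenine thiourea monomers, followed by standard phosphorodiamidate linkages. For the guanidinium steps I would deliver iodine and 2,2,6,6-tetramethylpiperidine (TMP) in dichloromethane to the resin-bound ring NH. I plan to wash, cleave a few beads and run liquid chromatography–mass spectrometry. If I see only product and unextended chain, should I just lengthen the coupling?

That reading could mistake lost monomer for slow coupling, because anything formed between dissolved thiourea and your base may wash away before cleavage. In solution in dichloromethane, iodine coupling of Fmoc-protected morpholino thymidine thiourea to morpholino uridine gives TMP adducts as the major side products, at the expense of guanidine. The same interference isn't established on resin, but if it occurs, waiting won't restore the monomer.

Do the guanidinium steps manually, so precipitated sulfur cannot block the tubing. Excess N-ethylmorpholine (NEM), which lacks TMP's NH, is workable for up to four such linkages with thymine and adenine monomers.

To judge TMP, couple two small resin portions, one with each base. Cleave both and compare product areas against an internal standard. Also search the drained solutions for the adduct, at a neutral mass of thiourea + 107.16 Da, or 222.07 Da less without Fmoc.

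Keep TMP if it gives a good yield with little adduct, and use NEM if it gives clearly more product. Then run the phosphorodiamidate extension on the synthesizer unchanged.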